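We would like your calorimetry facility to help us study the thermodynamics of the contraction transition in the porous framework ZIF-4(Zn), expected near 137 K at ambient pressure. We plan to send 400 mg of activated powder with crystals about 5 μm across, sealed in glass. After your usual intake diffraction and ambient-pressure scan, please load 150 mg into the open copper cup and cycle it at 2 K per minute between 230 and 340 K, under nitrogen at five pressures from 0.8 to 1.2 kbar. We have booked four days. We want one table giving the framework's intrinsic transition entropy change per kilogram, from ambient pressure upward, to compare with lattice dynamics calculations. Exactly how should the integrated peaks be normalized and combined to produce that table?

The usual calculation is to subtract the baseline, integrate heat flow divided by temperature over time, and divide by the activated mass. That gives an intrinsic entropy change only if the framework's contents stay constant.

Sealing in glass protects activation during shipping, and intake diffraction will check the starting phase. Thermal lag at 2 K per minute should mainly shift and broaden peaks. The open cup is harder to dismiss, because nitrogen can enter ZIF-4's pores. Warmth discourages adsorption, but near 1 kbar nitrogen is a dense fluid, and 5 μm crystals offer short diffusion paths.

Nitrogen would then both squeeze the crystals and prop them open, so raising the pressure could even suppress contraction. If contraction occurs and expels gas, the heat absorbed by desorption would offset the heat released by the framework, possibly reversing the peak's sign.

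Could normalization remove this? Dividing by mass leaves the gas contribution intact, and a Clausius–Clapeyron check describes the same combined system. Extrapolating from 0.8 kbar to ambient pressure crosses a large, unknown change in loading. A correction would need uptake and adsorption heats for both phases.

I would therefore not combine these peaks into one intrinsic table. I am confident that nitrogen will enter, although I cannot predict the size of its contribution.

Use the booking first for ambient-pressure scans through 137 K under helium, which adsorbs negligibly there, warming far enough to capture reopening. Integrate as above, report cooling and heating separately in J per kg per K, and compare these with your calculations. Check the transformed fraction by low-temperature diffraction, since incomplete contraction would understate the result.

Report any nitrogen runs separately as apparent entropy changes of framework plus gas, per kilogram of activated solid. Leave the intrinsic high-pressure entries blank until they can be measured with a nonpenetrating medium.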